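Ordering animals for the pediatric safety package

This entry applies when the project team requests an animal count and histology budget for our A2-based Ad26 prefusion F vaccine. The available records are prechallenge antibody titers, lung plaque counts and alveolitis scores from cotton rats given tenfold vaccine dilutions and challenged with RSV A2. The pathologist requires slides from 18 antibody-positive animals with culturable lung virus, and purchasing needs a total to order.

1. Settle the design before counting animals. A2 challenge leaves almost no seropositive rats with infected lungs. A tenfold larger inoculum does not fix that and tends to increase alveolitis even in controls.

2. Specify 10⁵ pfu of RSV B Wash 18537 at week seven, with necropsy five days later, and center vaccination on 2×10⁵ to 6×10⁵ particles, favoring the bottom. Mismatch permits breakthrough mainly when immunity is marginal, and little remains from 10⁶ particles upward.

3. Fund a pilot in two- to threefold dose steps, because this window rests on a single vaccine and strain. Aim for about three quarters seroconverting by either binding or neutralization assay.

4. Divide 18 by the pilot fraction that is both seropositive and infected. If that is one third, order 54 plus spares.

5. Add formalin-inactivated, mock and prior-infection controls to show that enhancement is detectable. Add protective-dose groups too, since pathology can occur without culturable virus.

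6. Budget separate analyses for infected responders, infected nonresponders and protected responders, because pooling can conceal differences.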